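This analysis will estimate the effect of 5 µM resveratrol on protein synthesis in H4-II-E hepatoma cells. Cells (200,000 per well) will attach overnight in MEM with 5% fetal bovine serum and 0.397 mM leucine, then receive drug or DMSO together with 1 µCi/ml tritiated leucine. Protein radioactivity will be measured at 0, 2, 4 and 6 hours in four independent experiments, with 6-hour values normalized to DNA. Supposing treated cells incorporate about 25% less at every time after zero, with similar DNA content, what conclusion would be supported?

If I imagine this result misleading me despite clean blanks and matched DNA, the step I can't see is the labelling of the leucine pool that feeds the ribosomes. Resveratrol might slow leucine transport, so that cells make the same amount of protein from less radioactive precursor.

I first consider a simple delay in labelling that pool. Leucine exchanges across the membrane within minutes, whereas a 25% deficit at 6 hours would need an extra lag of about 90 minutes. That same lag would cause a far larger deficit at 2 hours. A constant percentage doesn't fit.

A lasting dilution by unlabelled leucine from protein breakdown could give a constant percentage, so I need to size that separately. The medium supplies 0.397 mM leucine, a large reservoir that should dominate the precursor pool. If I assume, roughly, that 85% of the precursor normally comes from the medium, that share would have to fall to about 64%. With breakdown unchanged, this needs influx to drop by around 70%. I have no reason to expect such a strong block from 5 µM resveratrol, and transport inhibition would affect labelled and unlabelled medium leucine equally.

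I also wonder about faster destruction of newly labelled protein. Ordinary turnover is too slow to remove an extra quarter of the label by 2 hours, and accelerated turnover would tend to widen the percentage gap with time. Similar DNA content makes cell loss an equally poor explanation.

I would conclude that 5 µM resveratrol lowers the rate of protein synthesis in these cells by about 25%, with the effect established by 2 hours and sustained through 6 hours. The figure rests on the reasonable assumption of similar precursor specific activity. It describes overall synthesis under these culture conditions and does not identify the signalling pathway or translation step responsible.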